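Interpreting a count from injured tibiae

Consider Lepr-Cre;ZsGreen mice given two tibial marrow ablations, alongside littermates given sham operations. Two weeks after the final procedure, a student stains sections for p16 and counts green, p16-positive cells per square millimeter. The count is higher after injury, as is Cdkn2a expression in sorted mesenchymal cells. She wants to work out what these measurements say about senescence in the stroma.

Start with what makes a cell green. Recombination is permanent, so the label covers current stroma (s), adipocyte descendants (a), and other cells (o). If each type has density N and positive rate r, her count is

T = Nₛrₛ + Nₐrₐ + Nₒrₒ.

Her question concerns rₛ. Repeated injury, however, raises Nₐ by changing cell fate, so T can grow while rₛ stays constant. The adipocyte term is likely to dominate here, although the evidence is limited and she should measure it.

The qPCR supplies no second equation for these terms. It averages transcripts over a different mixture, from which most mature adipocytes have been lost.

Each term must therefore be observed directly. She should co-stain for perilipin and LepR, assign nuclei in z-stacks, and define stroma as LepR-positive and perilipin-negative. Counting each type's total (N) and positive cells (P) per area gives r = P/N and its share, P/T, for each mouse.

Against same-sex shams, higher Nₐ with unchanged rates means composition shifted. Higher rₛ is the minimum needed to argue for increased stromal senescence.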